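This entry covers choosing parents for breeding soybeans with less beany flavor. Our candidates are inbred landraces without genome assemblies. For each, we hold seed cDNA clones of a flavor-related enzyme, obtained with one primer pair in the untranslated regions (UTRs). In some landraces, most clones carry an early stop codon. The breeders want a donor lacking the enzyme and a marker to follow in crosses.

Clones are drawn from PCR products, so easily amplified transcripts are overrepresented. Where duplicated first exons have different 5′ UTRs, one primer can favor a defective transcript and conceal an intact one, even in inbred material.

1. Search the reference for additional exons, because copies can lie kilobases upstream.
2. Always amplify every landrace with two non-overlapping 5′ UTR primers, one near the start codon and one upstream, each separately with a common reverse primer. This matters most, because repeating one PCR reproduces its preference.
3. Clone all sizes and classify about twelve clones per reaction by UTR and coding sequence, since a distinctive UTR can reveal another copy.
4. Resolve disagreements or recurring alternatives by sequencing the locus and upstream DNA. A marker must target the right copy.
5. Survey donors by copy-specific genomic PCR and confirm absences by sequencing, because failed amplification does not prove absence.
6. Test suspected loss of function by complementation before recommending a donor, since both primers could miss a divergent, working copy.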